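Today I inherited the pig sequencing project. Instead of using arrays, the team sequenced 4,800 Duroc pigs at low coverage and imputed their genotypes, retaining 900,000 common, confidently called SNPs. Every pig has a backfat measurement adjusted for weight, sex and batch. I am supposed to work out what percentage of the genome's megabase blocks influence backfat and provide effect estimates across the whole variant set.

These data arise when scattered reads are matched to haplotypes and the gaps are filled in, giving hundreds of SNPs per block. Sequencing multiplies the markers, but each pig still supplies one record, and the causal loci stay where they were.

That leaves me with the same trouble as a dense array. A window mixture with a single effect variance may call nearly all blocks active, presumably by fitting noise. With a variance per block, shrinking substitutes for exclusion, and the active proportion, P, hardly moves from its start. I need to get P from a sparse subset and carry it over as a constant.

First, I'll define W windows of about 1 Mb and pick roughly 50,000 SNPs at even spacing. Each SNP in an active window of m markers will enter with probability min(1, k/m), taking k = 10.

Next, I'll give all effects one variance, with prior mean Va/(H × P₀ × W × k). Here Va is backfat's additive genetic variance, H is average heterozygosity and P₀ is the initial proportion, 0.04 in one chain and 0.4 in another. Each iteration will update P from Beta(1 + w, 1 + W − w), given w active windows.

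An answer near one, or one that follows P₀, is suspect, and agreement alone proves little. The evidence is a small amount of cattle simulation that doesn't cover rare variants, major genes or real traits. I'll therefore generate phenotypes with known P from our imputed genotypes. If I can't recover it, I'll try a sparser subset or give results over a range of assumed proportions.

Then I'll freeze P at the pilot's posterior mean and fit all 900,000 SNPs in unchanged windows, switching to k = 2 and recomputing the variance prior. Blocks may have their own variances at this stage.

Finally, I'll rerun at each end of the pilot's credible interval. Should anyone want half-megabase windows, I'll halve P to preserve P × W.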